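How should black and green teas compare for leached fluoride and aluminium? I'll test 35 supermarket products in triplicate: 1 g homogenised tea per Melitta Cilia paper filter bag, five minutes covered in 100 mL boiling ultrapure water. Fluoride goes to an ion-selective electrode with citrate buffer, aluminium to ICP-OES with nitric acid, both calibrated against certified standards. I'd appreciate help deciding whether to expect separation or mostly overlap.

Both elements accumulate in Camellia sinensis as leaves age, so content depends mainly on leaf maturity, soil and cultivar. The oxidation that makes tea black neither adds nor removes them. Brewing releases most of the fluoride but leaves most of the aluminium in the leaf, and homogenising reduces differences due to particle size.

The bag could contribute either element. However, an infusion at 3 mg/L contains 300 µg, so a bag weighing roughly 0.3 g would have to release 100 mg/kg to add even 10%, which is unlikely for food-grade filter paper. Conversely, paper could retain aluminium, but its sparse binding sites compete with fluoride, organic acids and polyphenols that keep the metal dissolved. Any loss should be modest and similar for both types. Liquid held in the wet bag reduces volume without changing concentration.

In the infusion, some fluoride is bound to aluminium and invisible to the electrode, but excess citrate releases it. Nitric acid keeps aluminium off the vessel walls, and the plasma measures it regardless of complexation.

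The expectation is therefore mostly overlap, at roughly 0.5 to 5 mg/L fluoride and 1 to 10 mg/L aluminium, with the two rising together. Black teas may average somewhat higher, but leaf grade should matter more, with mature-leaf teabag blends generally exceeding young whole-leaf teas of either colour.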